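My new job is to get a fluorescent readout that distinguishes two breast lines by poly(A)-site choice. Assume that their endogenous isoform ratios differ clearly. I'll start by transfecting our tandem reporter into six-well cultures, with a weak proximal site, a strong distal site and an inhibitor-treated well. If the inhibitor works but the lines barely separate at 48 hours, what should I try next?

That outcome would mean that my model of a gene reacts to interference yet misses a contrast that real genes show. A model can be sound for questions inside one cell type and still be poor at telling types apart, so I should examine how it departs from the original. One obvious departure is that mine isn't in a chromosome. If that is compressing the gap, I could spend months swapping sites in a perfectly good construct.

My next move will be to integrate it. Poly(A) reporters can lose between-line differences when transfected transiently and regain them after piggyBac insertion. There isn't much evidence yet, nor an explanation, so I have no basis for trusting a lower plasmid dose to do the same.

I'll keep the sites, use a doxycycline-inducible cassette, and build three pools per line, plus pools lacking the proximal site. After about two weeks of selection, I'll induce for 48 hours and compare control-corrected log2(RFP/GFP). Success would be a reproducibly higher value in the line whose genes favour proximal sites.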